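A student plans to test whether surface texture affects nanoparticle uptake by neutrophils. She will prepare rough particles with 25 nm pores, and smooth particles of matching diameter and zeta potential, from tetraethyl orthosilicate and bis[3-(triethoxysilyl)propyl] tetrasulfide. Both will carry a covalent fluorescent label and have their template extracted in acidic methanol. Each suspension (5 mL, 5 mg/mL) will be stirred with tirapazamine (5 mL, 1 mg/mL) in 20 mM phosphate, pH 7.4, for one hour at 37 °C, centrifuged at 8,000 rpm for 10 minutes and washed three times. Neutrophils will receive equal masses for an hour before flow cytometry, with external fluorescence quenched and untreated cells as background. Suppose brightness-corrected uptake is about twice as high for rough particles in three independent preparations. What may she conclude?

The final number is fluorescence, so I'll follow the label. It starts covalently attached to the particles, then passes through acidic methanol, warm phosphate and three washes. Some dye may be damaged or leave with dissolved silica, and retained tirapazamine could dim it, but correcting for the finished particles' brightness covers those differences. Some particles will stay in the supernatants, which is harmless if the equal masses refer to recovered material. Much of the tirapazamine may wash away too, but she isn't measuring drug delivery, and the remainder should do little to oxygenated neutrophils in an hour.

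Next I wonder whether equal masses supply equal numbers. Particles with large pores may be lighter, so more are offered per milligram. To explain a doubling in particles taken up, they would need roughly half the density of the smooth ones. That might happen against solid spheres, but both types here are templated and extracted, so I expect a smaller gap. Expressing brightness per unit mass also makes her result a comparison of the fraction of each dose taken up, which largely removes this concern.

Then the particles meet the cells. Those stuck outside are quenched, and autofluorescence is subtracted. Inside, thiols can cleave the tetrasulfide bridges, perhaps faster in the more open structure, but labelled fragments still count while they remain in the cell. For degradation to create this result, about half the smooth particles' signal would have to vanish selectively within an hour. I find that unlikely with the same framework chemistry and dye, held mostly in phagosomes away from cytosolic glutathione.

I think she may conclude that neutrophils internalise about twice as much of the rough material under these conditions. With diameter, charge and chemistry matched, that supports an effect of surface texture, including the large pores that create it. It does not establish the uptake mechanism or twice the tirapazamine delivery.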